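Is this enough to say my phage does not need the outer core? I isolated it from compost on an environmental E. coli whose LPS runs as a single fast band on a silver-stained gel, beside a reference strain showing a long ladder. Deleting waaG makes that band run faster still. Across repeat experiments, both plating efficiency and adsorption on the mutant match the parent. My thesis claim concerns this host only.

Yes, that is a reasonable conclusion. A sensitive truncation can mislead when the parent carries O-antigen, because the deletion removes that layer too and may reveal an alternative protein receptor. Such hosts need a side-branch mutant that stays smooth. Your gel shows that the parent is already rough, so there was no O-antigen to lose and it is the correct reference. Report mutant titre divided by parent titre alongside the adsorption data, and state that the outer core is dispensable in this host. The inner core remains untested.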